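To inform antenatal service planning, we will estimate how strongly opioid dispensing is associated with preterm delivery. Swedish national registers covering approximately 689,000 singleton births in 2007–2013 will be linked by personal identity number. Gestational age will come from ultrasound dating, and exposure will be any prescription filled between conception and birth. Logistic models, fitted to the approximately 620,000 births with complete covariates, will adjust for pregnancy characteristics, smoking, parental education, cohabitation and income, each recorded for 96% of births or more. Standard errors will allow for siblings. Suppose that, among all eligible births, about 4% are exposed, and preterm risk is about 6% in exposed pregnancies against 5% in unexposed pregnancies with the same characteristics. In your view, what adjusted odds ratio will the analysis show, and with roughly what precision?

Let's start with the counts. Of 620,000 complete births, 4% gives us about 24,800 exposed, with roughly 1,490 preterm deliveries. Beside them we have 595,200 unexposed, with roughly 29,800 preterm. Dividing odds of 6/94 by 5/95 gives 1.21.

Could dropping 69,000 incomplete records move that? Those families may well have more opioid use and more preterm births, but to bias our odds ratio, the adjusted association itself must differ in the births we retain. Assuming similar exposure and baseline risk, if the missing tenth had no association at all, we would get about 1.24. If their odds ratio were as high as 1.5, we would get about 1.18. It would have to exceed 2 to pull us down to 1.1, and nothing here suggests such a difference.

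Next we check the clock, because delivery ends the opportunity to fill a prescription. A birth at 34 weeks allows about 32 weeks from conception, against 38 at term, or roughly 15% less time. That could appreciably understate a causal effect, for which we would want time-varying exposure. However, our 6% and 5% already describe pregnancies classified by any fill before birth, so the shorter window is built in and we should not discount the estimate again.

For precision, the limiting count is the exposed preterm births. We add the reciprocals of the four cells, 1/1,490 + 1/23,300 + 1/29,800 + 1/565,000, and take the square root, giving a standard error of about 0.027 on the log scale. Covariate adjustment and small sibling clusters might raise that to roughly 0.03.

We should therefore expect an adjusted odds ratio of about 1.21, with a 95% confidence interval of roughly 1.14 to 1.29. For planning, that means about one additional preterm birth per hundred exposed pregnancies, whether or not opioids are the cause.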